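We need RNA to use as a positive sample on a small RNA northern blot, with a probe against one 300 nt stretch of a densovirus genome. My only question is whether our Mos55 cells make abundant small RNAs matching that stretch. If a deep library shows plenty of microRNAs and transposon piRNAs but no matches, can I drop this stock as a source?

Yes, you can. An empty profile would mislead you if you used it to declare the cells uninfected, because Mos55 stocks can carry densovirus without detectable viral small RNAs. That claim would require RT-PCR.

You need the small RNAs themselves, and those are what the library measures. The host microRNAs and piRNAs would show that it worked, and finding virus by PCR would not make the stock a better source. Record that no small RNAs matching the region were detected, and choose other material for the blot.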